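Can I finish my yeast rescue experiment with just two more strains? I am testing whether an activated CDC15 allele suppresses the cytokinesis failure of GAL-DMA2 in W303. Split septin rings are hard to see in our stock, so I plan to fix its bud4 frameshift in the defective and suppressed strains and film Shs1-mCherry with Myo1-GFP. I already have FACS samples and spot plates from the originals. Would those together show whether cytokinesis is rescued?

Run the comparison with both BUD4 alleles, and draw a separate conclusion for each. Fixing the frameshift can change what gets rescued. In GAL-DMA2 cells, TEM1-Q79L restores septin removal and colony formation regardless, but FACS shows restored division only if the frameshift remains. Your histograms might therefore credit the filmed cells with a division they never completed. Whether your CDC15 allele behaves likewise needs testing, since the dependence isn't universal.

Make wild type, GAL-DMA2, activated CDC15 and the double in both versions, all with your markers. Keep the actual frameshift, as a deletion promotes clearance itself. Spot all eight with and without galactose. For FACS, induce 30 minutes before releasing from G1 and follow into cycle two, looking for 1C returning or 4C building up.

Film the fixed four, plus frameshifted GAL-DMA2 and the double, about every two minutes. Count septin loss even without splitting, and record myosin constriction separately. Provided GAL-DMA2 alone fails in both backgrounds, you can then report clearance, constriction, division and growth for each.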